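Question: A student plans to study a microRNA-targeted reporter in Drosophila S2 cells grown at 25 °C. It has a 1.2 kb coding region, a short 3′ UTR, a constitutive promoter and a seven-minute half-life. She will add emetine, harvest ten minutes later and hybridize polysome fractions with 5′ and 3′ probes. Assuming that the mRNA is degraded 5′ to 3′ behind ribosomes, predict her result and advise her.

Model answer: The system is at steady state, with production balancing destruction. In such a system, each stage is populated in proportion to the time that molecules spend there. A rapid stage is therefore poorly represented even if every molecule passes through it.

Here the rapid stage is digestion behind ribosomes, while transcription maintains the intact pool. Both probes will show a dominant full-length band. Shorter species specific to the 3′ probe may emerge only on long exposure, and she could mistake a real pathway for a negligible one.

She should break the steady state by shutting off transcription for about one half-life before immobilizing ribosomes. Transcripts already made then enter decay without successors, which raises the proportion of fragments. A suitable starting schedule is 5 µg/mL actinomycin D for seven minutes, followed by 100 µg/mL emetine for ten minutes with no wash between. About half the full-length RNA is lost in those seven minutes, but the shortened species should be easier to distinguish. She should settle the timing by comparison with a shorter interval and her original treatment, judging by fragment-to-full-length ratio and adequate signal.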